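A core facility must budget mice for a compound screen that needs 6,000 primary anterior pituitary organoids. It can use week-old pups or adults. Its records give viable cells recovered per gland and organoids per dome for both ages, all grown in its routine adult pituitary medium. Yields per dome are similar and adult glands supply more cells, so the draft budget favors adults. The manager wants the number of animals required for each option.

Organoids per animal equal recovered cells, C, times formation efficiency, e. Therefore, animals needed = 6,000 ÷ (C × e).

Efficiency depends jointly on age and medium. Factor-rich adult medium depresses neonatal e many times over, so these records understate the age difference and overstate the pups required.

To estimate e properly, plate each preparation from both ages in routine medium and in base with only RSPO1, EGF, p38 inhibitor and cholera toxin. Neonatal e should climb while adult e stays steady. Because the gain is not widely replicated, budget from your own remeasured efficiencies.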